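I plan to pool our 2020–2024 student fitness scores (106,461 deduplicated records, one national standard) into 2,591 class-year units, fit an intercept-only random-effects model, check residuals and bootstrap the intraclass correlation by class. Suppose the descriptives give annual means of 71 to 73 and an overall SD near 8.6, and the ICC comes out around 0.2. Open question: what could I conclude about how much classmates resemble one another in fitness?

An SD of 8.6 gives a total variance of about 74, so an ICC of 0.2 assigns roughly 15 to differences between class-year units and 59 to differences within them. The corresponding SDs are about 3.8 and 7.7 points.

Two classmates share a testing year as well as a class, whereas two students drawn from the pool often do not. Year differences therefore do not cancel in an intercept-only model and are counted as class resemblance. Their size is limited here, however. Annual means confined to 71–73 can contribute a variance of at most about 1, and probably nearer 0.5. Removing that would lower the ICC only to about 0.19. Year effects would need an SD of nearly 3 points to explain even half the clustering, which these means rule out.

Classmates also share a grade, an intake and probably a testing session. A common national standard aligns the scoring tables but does not cancel differences between examiners. These contributions cannot be sized from the descriptives. Grade and selection would be sources of real resemblance, while examiner effects would make recorded scores more alike than underlying fitness, although nothing given suggests that they dominate. Adding year, grade and sex to a second model would show how much clustering remains among otherwise comparable students.

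The supported conclusion is that classmates resemble one another moderately in measured fitness. Scores of two students in the same class-year correlate at about 0.2, with about a fifth of the variance lying between units and four fifths within them, and pooling the years barely affects this. With 2,591 units, the bootstrap interval should be narrow, roughly 0.01 to 0.02 either side. The clustering is strong enough to require multilevel or cluster-robust analysis, but it does not show that classmates or teachers cause the similarity.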